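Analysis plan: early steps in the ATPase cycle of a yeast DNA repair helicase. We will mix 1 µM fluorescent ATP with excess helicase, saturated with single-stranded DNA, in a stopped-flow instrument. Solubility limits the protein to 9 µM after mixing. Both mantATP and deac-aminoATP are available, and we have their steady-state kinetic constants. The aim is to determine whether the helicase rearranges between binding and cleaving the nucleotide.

Labeled diphosphate loses its fluorescence enhancement on leaving the enzyme, and this drop can cancel a rearrangement's small rise. Brightness and Km will therefore not decide the label. We will measure each diphosphate's binding to helicase-DNA, fit kobs = kon[diphosphate] + koff, and calculate Kd = koff/kon. Among rapidly binding, hydrolyzable analogs, we will select one whose diphosphate Kd is well below 9 µM; 1 µM would retain about 90%. Because a rate-limiting rearrangement shares its rate with cleavage, we will place it first only if it persists with identically labeled ATPγS, with negligible hydrolysis verified.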